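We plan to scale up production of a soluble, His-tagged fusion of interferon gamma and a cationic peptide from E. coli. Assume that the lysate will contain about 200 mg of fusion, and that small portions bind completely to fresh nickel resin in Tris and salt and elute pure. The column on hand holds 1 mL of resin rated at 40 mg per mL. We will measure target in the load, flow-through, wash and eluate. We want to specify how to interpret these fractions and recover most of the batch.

The analysis will treat recovery as a question of column capacity. Cationic fusions can bind nickel weakly and elute impure even when they are soluble and resin is plentiful. That behavior calls for overnight treatment of the crude lysate with 0.2% sarkosyl. This protein, however, binds completely and elutes pure when given enough fresh resin. A 200 mg load is five times the rating of the available column, so roughly four fifths or more would be expected to go uncaptured. Detergent would not supply the missing binding sites.

1. We will calculate the minimum bed volume as target mass divided by capacity, which gives 5 mL. Because working capacity varies with the protein, we will pack 10 mL of fresh resin. If only the small column is available, we will run portions of about 20 mg.
2. We will lyse the cells in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors, clarify at once and retain a sample of the load.
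3. We will load, wash and elute with a gradient to 500 mM imidazole, using no detergent. The volume of every fraction will be recorded, and the flow-through will be kept.
4. We will quantify target by Western blot within its linear range. Recovery will be the target mass in the eluate divided by the target mass loaded. Purity will be estimated from a stained gel.
5. If target breaks through late in loading, we will apply that material to fresh resin and reduce later loads. Any resin that has lost its nickel will be recharged.
6. We will exchange the pooled eluate into storage buffer and measure interferon activity as routine quality control.

The batch will proceed by standard detergent-free purification, with the resin volume matched to the load.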